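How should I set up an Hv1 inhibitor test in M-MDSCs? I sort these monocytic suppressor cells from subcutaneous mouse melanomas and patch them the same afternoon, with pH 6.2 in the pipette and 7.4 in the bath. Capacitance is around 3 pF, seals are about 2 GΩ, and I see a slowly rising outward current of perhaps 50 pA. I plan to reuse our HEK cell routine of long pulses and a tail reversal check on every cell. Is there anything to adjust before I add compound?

Best answer: Yes, stop making reversal an entry requirement. Your tails will be so small that leftover leak biases reversal toward zero, and you will discard real Hv1 cells. A minimum amplitude at moderate voltages does similar harm.

Hold at −80 mV and run a two-second ramp from −60 to +150 mV every 10–15 seconds. Repeated long pulses seem poorly tolerated, though nobody should quote that as a measured effect, so compare both protocols on spare cells.

Correct every sweep separately, because your seal alone passes about 70 pA at +145 mV. Check that −60 to −30 mV is linear and below threshold, fit I = aV + b there, and subtract it everywhere. Average two or three sweeps near +145 mV.

Keep stable cells whose current stands clear of subtraction error and reversibly declines, with a rising threshold, at bath pH 6.4, 6.2 and 5.7. Back at 7.4, compare plateau I(drug)/I(baseline) with time-matched vehicle. Finish with 200 µM ClGBI, which washes out slowly, expecting roughly 75% block. Remember that slower gating also looks like block on a ramp.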